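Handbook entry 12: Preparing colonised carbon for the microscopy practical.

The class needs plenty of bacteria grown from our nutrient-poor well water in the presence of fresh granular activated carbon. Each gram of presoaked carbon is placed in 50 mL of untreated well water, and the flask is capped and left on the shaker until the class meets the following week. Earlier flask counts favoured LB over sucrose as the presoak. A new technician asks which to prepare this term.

Flask rankings can mislead when the carbon will later receive flowing water or added minerals, which let sucrose overtake LB. Here the same 50 mL stays in the flask throughout, so the earlier counts apply.

1. Presoak the carbon in LB as usual, because it brings the nitrogen and phosphorus that this small volume lacks.
2. Rinse briefly to remove unadsorbed medium, then add the well water as the inoculum.
3. Count cells alongside a flask of unloaded carbon, extracting both identically, so that any gain can be credited to the presoak.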